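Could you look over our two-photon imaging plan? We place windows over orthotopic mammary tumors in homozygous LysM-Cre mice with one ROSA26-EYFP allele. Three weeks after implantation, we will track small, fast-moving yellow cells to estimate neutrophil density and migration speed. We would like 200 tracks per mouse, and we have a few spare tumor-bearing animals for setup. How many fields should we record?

First establish how many neutrophils you can see. Although this driver labels most neutrophils in healthy blood, expect only around one in five inside such tumors, despite homozygosity. About half of the monocytes, macrophages and CD11b+ dendritic cells may glow too. Yellow tracks will therefore miss many neutrophils and include other cells.

Findings differ between labs, so check your spare animals at three weeks. Run tumor, blood and lung by flow cytometry, identify populations by surface markers, and set the EYFP threshold with a Cre-negative tumor-bearing mouse. Lung neutrophils should fare better, and almost uniformly positive alveolar macrophages show that your cross works. Genomic PCR on sorted bright and dark cells will distinguish absent recombination from weak fluorescence.

Then calculate tracks per field as neutrophils present × labeled fraction × tracking success. Assuming 50 neutrophils, 0.2 labeling and 0.8 success, you get eight tracks per field and need 25 fields.

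More fields will not make the visible minority representative. For overall density and speed, identify neutrophils independently, for example with low-dose fluorescent anti-Ly6G.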